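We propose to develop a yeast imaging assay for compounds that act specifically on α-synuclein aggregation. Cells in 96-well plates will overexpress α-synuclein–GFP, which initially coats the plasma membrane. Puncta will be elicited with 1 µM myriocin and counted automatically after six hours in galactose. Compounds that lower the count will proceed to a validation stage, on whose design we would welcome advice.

The assay crowds one cellular site with a foreign substance. Any similar substance might produce the same signal, and a comparison with its absence cannot tell you. Feeding experiments have this difficulty too: beetle larvae lacking a digestive enzyme survive better when given a replacement, but an unrelated protein also helps, probably as easy nourishment.

Here the generic contribution is abundant membrane cargo. When yeast sphingolipid synthesis is blocked, ordinarily harmless GFP with a plasma membrane anchor forms puncta about as often as α-synuclein does, and can become toxic. Soluble GFP stays diffuse. Your hits might therefore just restore general membrane protein handling, yet be advanced as aggregation inhibitors.

I recommend building validation around GFP tipped with the final nine residues of Ras2, and ideally a Ste18 version too, since their delivery routes may differ. Keep the vector and promoter, and verify similar abundance, plasma membrane localization and normal untreated growth. Test every hit on these strains with myriocin. Classify compounds that clear both kinds of puncta equally as general, and pursue as potentially specific only those that clear α-synuclein's more strongly.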